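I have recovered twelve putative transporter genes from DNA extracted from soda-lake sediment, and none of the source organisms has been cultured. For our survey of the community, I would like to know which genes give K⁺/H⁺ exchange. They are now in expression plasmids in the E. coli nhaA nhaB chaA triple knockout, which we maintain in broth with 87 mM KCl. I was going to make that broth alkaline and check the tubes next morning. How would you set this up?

The change that matters most is to make the broth without KCl and hold it at pH 8.0. Your maintenance medium has enough potassium for the knockout to tolerate that pH alone, so inactive clones would grow too. Pushing to pH 8.5 removes this background but may cost you real antiporters.

1. For each litre, dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, and bring the pH to 8.0 with Tris base. Keep out KCl, NaCl, KOH and NaOH. The nutrients contain sufficient potassium for rescue. Prepare a pH 7.0 batch as well.
2. Alongside your twelve clones, run the empty plasmid, a proven K⁺/H⁺ antiporter and one that carries only Na⁺ and Li⁺. That last strain reveals whether stray sodium could account for growth.
3. Grow starters at pH 7.0, also without KCl, to an OD600 of 1.0. Dilute them a hundredfold into both media.
4. Incubate at 37 °C and measure OD600 at 24 hours. Rescued cells under salt stress can lag for roughly half a day, so a morning check could be premature.
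5. Trust the run only if everything grows at pH 7.0 and the proven K⁺ antiporter is the sole control growing at pH 8.0. If not, try small pH increments from 7.5 to 8.5 and take the gentlest that separates the controls. Trace cations differ among ingredient lots.
6. Give negative clones a second test with 87 mM KCl, looking for better growth than the empty plasmid, in case their potassium affinity is low.
7. Verify hits in everted membrane vesicles by acridine orange dequenching with sodium-free KCl.

Experience with this recipe is confined to very few halophile proteins that also move sodium and lithium. Your sediment genes may behave differently, which makes the last three steps important.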